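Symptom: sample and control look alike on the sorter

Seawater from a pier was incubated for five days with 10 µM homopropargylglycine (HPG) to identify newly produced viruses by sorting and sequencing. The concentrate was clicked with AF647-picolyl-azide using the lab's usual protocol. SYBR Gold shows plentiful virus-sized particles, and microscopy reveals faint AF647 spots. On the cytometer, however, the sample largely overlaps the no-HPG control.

Most people would add dye and keep the reaction brief, but that may raise background along with the virions' weak signal. Instead, lower the dye to 0.1 µM and click fresh sample and control aliquots for six hours. Use argon-bubbled solutions giving 0.5 mM CuSO₄, 2.5 mM THPTA and 25 mM each of sodium ascorbate and aminoguanidine. Keep tubes sealed, nearly full and dark at room temperature. Oxygen exclusion sustains the catalyst, allowing brighter labeling with sequenceable DNA. The ideal time is unproven, so check separation against a 30-minute pair.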